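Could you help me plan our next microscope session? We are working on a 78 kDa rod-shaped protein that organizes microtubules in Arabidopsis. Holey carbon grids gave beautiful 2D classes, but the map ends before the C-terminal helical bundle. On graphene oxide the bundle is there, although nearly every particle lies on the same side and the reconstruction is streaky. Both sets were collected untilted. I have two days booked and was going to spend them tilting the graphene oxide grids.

Data like these probably arise because the air–water interface damages most molecules in unsupported ice, while graphene oxide protects them but favors one orientation. Your short map describes the majority. An intact minority may hold the views you need, without the signal loss of tilting.

Before your session, process the graphene oxide set separately to learn what the bundle looks like. Then reload every holey carbon particle, rejects included. Remove the large classes lacking the bundle and rerun 2D classification with more classes, adjusting and repeating until no new complete views appear. Keep even small classes that show both helices and the bundle. Select in 2D, since 3D classification may separate them less accurately.

If the orientations complement those on graphene oxide, merge the intact particles, remove duplicates and refine. Check directional resolution and that the bundle stays clear. If useful views are scarce, spend your booking on untilted, thin, unsupported ice.

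Evidence for this comes from one protein, so measure your own intact fraction. If no new views emerge, test a 30–35° tilt.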